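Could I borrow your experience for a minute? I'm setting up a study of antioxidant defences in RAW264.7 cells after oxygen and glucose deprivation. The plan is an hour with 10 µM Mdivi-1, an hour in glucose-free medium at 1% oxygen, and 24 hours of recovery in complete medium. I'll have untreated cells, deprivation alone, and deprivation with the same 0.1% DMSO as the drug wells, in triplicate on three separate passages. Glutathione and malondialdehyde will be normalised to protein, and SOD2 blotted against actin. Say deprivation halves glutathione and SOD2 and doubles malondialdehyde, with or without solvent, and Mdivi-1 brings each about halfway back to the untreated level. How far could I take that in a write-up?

My first thought is whether the drug could change which cells are left to measure. If Mdivi-1 killed the most vulnerable macrophages, the survivors might look healthier per milligram of protein. But it would take substantial, selective loss to erase half the deficit in all three markers, and an hour at 10 µM is a mild exposure that these cells should tolerate. Ordinary toxicity would also tend to lower glutathione and raise malondialdehyde, the opposite of your result. I don't think this is a likely explanation, and the protein yields you already collect would reveal major cell loss. The matched DMSO wells deal with the solvent.

The more relevant question for me is what the drug is acting on. Mdivi-1 is usually described as a Drp1 inhibitor, but it can also inhibit complex I and alter oxidant production independently of fission. Those effects are clearest at a few tens of micromolar, so they may be modest here, but nothing you are measuring shows Drp1 inhibition either. This leaves the protective effect intact while limiting the mechanism you can attach to it. Likewise, glutathione and SOD2 could be higher simply because the cells suffered less damage, so I wouldn't claim that the drug directly induces antioxidant defences.

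I would be comfortable writing that pretreatment with 10 µM Mdivi-1 attenuated the loss of glutathione and SOD2 protein and the rise in malondialdehyde by about half, relative to vehicle, in RAW264.7 cells 24 hours after oxygen and glucose deprivation, across three independent passages. That supports partial protection against oxidative stress in this model. I would describe SOD2 as abundance, since activity wasn't measured, and keep reduced fission as a proposed explanation in the discussion. To make that a conclusion, you would need mitochondrial morphology and a Drp1 knockdown that reproduces the protection and leaves little further benefit from the drug.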